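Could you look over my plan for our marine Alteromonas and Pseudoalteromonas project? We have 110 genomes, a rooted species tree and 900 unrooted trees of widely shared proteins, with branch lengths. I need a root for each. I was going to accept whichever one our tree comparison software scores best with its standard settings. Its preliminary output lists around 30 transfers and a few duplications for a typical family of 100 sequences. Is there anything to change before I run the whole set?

Thirty transfers among 100 sequences is 0.3 per leaf, well beyond where reconciliation roots reliably. That much transfer pushes its roots toward the tips, and errors in your trees make matters worse.

First, root everything by minimal ancestor deviation (MAD), which is little affected by either problem. For each candidate position, calculate 2d(a,i)/d(i,j) − 1 for all leaf pairs i and j, with a their common ancestor and d the path length. Take the position with the smallest root mean square.

Next, reconcile those rooted trees and recount transfers. Switch to the reconciliation root only for families with at most about 0.05 per leaf, or 0.1 if the tree is nearly flawless. For these, set loss to 1, duplication to 2 and transfer to 5. That beats the standard transfer cost of 3, although it will not rescue your typical family.

Finally, divide the smaller root clade's leaf count by the larger's. Across families, this should resemble the species tree's ratio, provided transfers rarely cross its deepest split. The check is indirect, and MAD suffers when lineage rates differ greatly.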